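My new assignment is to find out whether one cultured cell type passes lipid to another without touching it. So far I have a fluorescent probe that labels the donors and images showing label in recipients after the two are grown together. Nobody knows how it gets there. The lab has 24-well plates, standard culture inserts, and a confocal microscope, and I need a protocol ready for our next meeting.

My first thought is to use 0.4 µm inserts, but they also act as sieves. Albumin-bound fatty acids and exosomes of roughly 30–150 nm fit through, while microvesicles approaching 1 µm and free lipid droplets may not. I could mistake a blocked carrier for a need for contact. The essential addition is unfiltered conditioned medium. I'll start with these conventional settings.

1. I'll label and wash the donors, save the final wash, and incubate them in dye-free medium for about 24 hours.
2. I'll spin the collected medium at 300 × g for five minutes, preserve any floating lipid, and verify by microscopy that donors are gone. Sterile filters, harder spins, and freezing could remove or damage large carriers, so I'll avoid them.
3. I'll add about 500 µL to each recipient well and image at 6 and 24 hours, or later if signal is still emerging.
4. Alongside, I'll run 0.4 µm inserts with matched donor-to-recipient ratios. If I add 1 or 3 µm inserts, I'll check for donor migration.
5. I'll also test some of the same medium after 0.4 µm filtration, which separates filtration from differences in dose and timing. With background subtracted, the fraction lost is 1 − (filtered signal / unfiltered signal).
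6. I'll test the saved wash for carryover, confirm internalization in confocal stacks, and filter albumin-bound probe alone to see whether it sticks to the membrane.

Signal by both routes would mean that contact is unnecessary and some carriers are small. Signal from unfiltered medium alone would still make contact unnecessary and would point toward large carriers. If neither works, I'll compare direct co-culture before proposing contact dependence.

The evidence for the size explanation is thin and indirect, so I'll isolate and image particles before naming a mechanism. Retention by a 30 kDa filter wouldn't prove vesicles, because albumin is retained too.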